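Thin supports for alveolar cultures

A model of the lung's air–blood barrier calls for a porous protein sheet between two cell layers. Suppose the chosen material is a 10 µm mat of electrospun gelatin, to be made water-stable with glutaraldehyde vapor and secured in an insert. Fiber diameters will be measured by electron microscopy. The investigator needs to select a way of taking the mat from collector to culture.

Treating the bare mat risks fused fibers and torn sheets. Gelatin spun on a much thicker polyvinylpyrrolidone (PVP) fiber mat retains its fiber form and diameter during 60–120 minutes of room-temperature vapor. The PVP becomes a brittle film, which can serve for mounting before being dissolved.

Place bare, foil-backed and PVP-backed samples from one run in separate, matching jars over 25% glutaraldehyde for 90 minutes. Compare fibers and pores as spun, crosslinked and washed. Adopt bare gelatin when it remains fibrous and mounts undamaged. When it fails either requirement, try PVP first.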